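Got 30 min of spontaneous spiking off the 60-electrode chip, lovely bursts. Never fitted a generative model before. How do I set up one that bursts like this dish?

I'd start with a hidden Markov model, which switches between quiet and bursting states. It fits in minutes and generates bursts without runaway firing.

- Drop noisy electrodes and those firing below about 0.1 Hz, then count spikes in 10 ms bins. You don't need to sort them.
- Fit on the first 24 minutes and hold out the last six, after checking that the burst rate doesn't drift much.
- Use PoissonHMM in Python's hmmlearn, trying three to six states with about ten random starts each, since fits can get stuck.
- Simulate 30 minutes with five seeds. Compare burst rate, duration, spacing and electrode participation with the recording, and keep the smallest model that matches and also scores well on the held-out data.

Write your burst detector first and use identical settings on real and simulated spikes, because thresholds alone can change durations severalfold.

The usual weakness is that simulated bursts are too irregularly spaced. If your dish is fairly rhythmic, move to a hidden semi-Markov model, or simply draw the quiet periods from your recorded intervals.

For interactions between electrodes, a coupled GLM is more useful, though harder to get bursting by itself. Fit it with a saturating sigmoid output to permit strong excitation, adaptation for post-burst recovery, and negative binomial counts, whose extra noise seems to help end bursts. Fix the distribution's shape near five times the median electrode's mean count per bin, and keep it when simulating. This may not suit every dish, so check by letting the model run freely.

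For mechanisms or drug effects, use an integrate-and-fire network with synaptic depression in Brian2, and expect considerably more tuning.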